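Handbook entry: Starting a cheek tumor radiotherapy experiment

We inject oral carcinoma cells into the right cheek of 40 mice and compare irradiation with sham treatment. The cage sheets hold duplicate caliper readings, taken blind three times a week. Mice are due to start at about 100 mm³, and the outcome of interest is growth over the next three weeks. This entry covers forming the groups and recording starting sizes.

1. Obtain cone-beam CT baselines before allocation (0.2 mm voxels, no contrast). Calipers include cheek muscle, so even blinded duplicates reading 100 mm³ can mean almost no tumor.
2. Threshold teeth and bone, straighten the head, and register it to its mirror image. Tumor resembles muscle on CT, so the healthy cheek supplies the reference.
3. Subtract the healthy side, filter the excess-thickness map, and sum its volume. Correct voxel sizes, because warping changes them.
4. Inspect overlays, rescan repositioned mice, and measure tumor-free cheeks blind with both tools. Supporting evidence is limited, so we need our own error estimates and detection floors.
5. Choose an entry size above the imaging floor and randomize within blocks of imaged volume. Matching caliper means can hide imbalance, and 100 mm³ may arrive considerably later on CT.
6. Calculate fold-change only between scans, with baselines well above rescan error, because inflated denominators conceal growth.
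7. If imaging is unavailable, randomize on a fixed day, drop fold-change, and compare later absolute volumes. Conceal treatment and earlier readings, since expectations influence measurers.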